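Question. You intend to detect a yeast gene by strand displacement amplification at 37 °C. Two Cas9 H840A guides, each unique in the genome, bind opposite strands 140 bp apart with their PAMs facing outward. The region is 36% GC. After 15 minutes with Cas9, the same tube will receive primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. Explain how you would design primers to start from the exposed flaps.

Model answer. Off-target nicking is the obvious concern, but both guides are unique in the genome, so it need not drive the design.

What should drive it is that the proteins that open the DNA are still present during copying. Exponential amplification requires each primer to bind the strand made from its partner. If something seated on the template cuts that strand short, a primer may match the original DNA perfectly and yet barely overlap the copy.

Here Klenow apparently cannot dislodge the far Cas9, so first-round strands probably end before the opposite flap sequence. Only the other primer's 3′ overhang, which lies between the Cas9 sites, can pair with them, and gene 32 protein destabilizes even that. A Tm calculated over the whole matching region counts about 16 bases that aren't available. It could be tens of degrees too high, approving primers that make a gene that is present seem absent.

I would therefore build each primer in three parts. The 5′ tail carries the nicking site. Next come 16 bases complementary to the flap, covering protospacer positions 16 to 1, where 1 is farthest from the PAM. These need little tuning, since Tm values of 40–56 °C work. Last comes the overhang, continuing along the same strand until its own nearest-neighbor Tm exceeds 50 °C, a figure known from experience rather than theory. In DNA this AT-rich, I would expect to need about 25 overhang bases.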